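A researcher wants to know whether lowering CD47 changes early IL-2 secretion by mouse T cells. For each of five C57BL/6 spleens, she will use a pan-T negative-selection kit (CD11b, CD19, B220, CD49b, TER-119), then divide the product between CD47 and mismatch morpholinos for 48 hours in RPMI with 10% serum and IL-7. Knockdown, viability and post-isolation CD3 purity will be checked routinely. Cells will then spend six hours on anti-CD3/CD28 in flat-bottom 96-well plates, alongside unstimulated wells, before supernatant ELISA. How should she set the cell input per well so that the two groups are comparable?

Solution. IL-2 in a supernatant depends on how many responsive cells are present, so the first issue is when to count. IL-7 supports survival with little division over two days, but culture and morpholino treatment can still cause unequal losses. Equal numbers at the split need not remain equal, whereas counting live cells immediately before stimulation removes that difference.

Next comes whether a live cell is a fair proxy for a T cell. Negative selection leaves whatever the antibodies miss, and this cocktail could spare some dendritic cells and red pulp macrophages, which carry little CD11b. Such macrophages might engulf cells with lowered CD47. They should be scarce, though, the routine CD3 check would expose substantial contamination, and any T cells eaten during culture are already excluded from the final count. A few remaining phagocytes are unlikely to remove an appreciable share in six further hours.

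The T cells themselves are a mixture of CD4, CD8, memory and regulatory cells with different IL-2 outputs. Both treatments come from the same preparation, however, so each pair starts with the same mixture, and a large shift during two resting days is unlikely if viability stays similar. Sorting subsets would add handling for little benefit. Nor is there reason to normalise after stimulation, because six hours is too short for resting cells to divide and allows only limited IL-2 consumption.

She should wash both groups after the 48 hours, count viable cells, and plate the same number in the same volume of fresh medium. About 200,000 in 200 µL suits a flat-bottom well and should give measurable early secretion, with identical input in the unstimulated wells. Replicate wells should be averaged and the two treatments compared within each spleen, giving five pairs. This ordinary live-cell normalisation is very likely to be sufficient, and nothing needs adding to the checks she has already planned.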